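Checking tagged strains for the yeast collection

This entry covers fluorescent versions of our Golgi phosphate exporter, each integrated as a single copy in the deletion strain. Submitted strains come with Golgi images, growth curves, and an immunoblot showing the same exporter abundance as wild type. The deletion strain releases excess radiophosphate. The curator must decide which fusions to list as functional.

1. Read the blot first. Heavy overproduction can mimic deletion, probably by placing some active exporter at the plasma membrane. These strains have normal amounts, so ordinary scoring applies.

2. Load two independent isolates with tracer, wash cold, and chase in unlabeled phosphate. Include wild type and the deletion to define full and absent function.

3. Divide medium counts by medium plus cell counts to allow for unequal loading.

4. Accept fusions with wild-type release. Record deletion-like release as failed complementation, since excess protein cannot explain it.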